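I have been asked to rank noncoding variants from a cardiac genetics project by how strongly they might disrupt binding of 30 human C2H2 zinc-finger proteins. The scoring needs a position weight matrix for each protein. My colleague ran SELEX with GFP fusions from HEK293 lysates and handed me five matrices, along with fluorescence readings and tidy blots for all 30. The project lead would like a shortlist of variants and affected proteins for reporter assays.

A quick ranking would cover five proteins and silently treat the other 25 as unaffected by every variant. I cannot call those 25 nonbinders. Lysate commonly leaves most zinc-finger proteins without a motif, even though it is their native setting, and the fluorescence and blots tell me only that they were expressed.

So the first job is to get more matrices. I will ask for the missing proteins as N-terminal eGFP fusions in an SP6 vector, made by coupled transcription-translation in wheat germ extract, with array-only versions of the large ones. That source succeeds about half the time on a fresh panel, roughly triple the rate for lysate, though I cannot assume the same for previous failures. Two of our working proteins should go along as controls.

I will accept motifs backed by an independent assay or a replicate. The existing five can stay if they meet that standard, because source rarely changes sequence preference. Then I will score both alleles against each accepted matrix and label every remaining protein as unassessed.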